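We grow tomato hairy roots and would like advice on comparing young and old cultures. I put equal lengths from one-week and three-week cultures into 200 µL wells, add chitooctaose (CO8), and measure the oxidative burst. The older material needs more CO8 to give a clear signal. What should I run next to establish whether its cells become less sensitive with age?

First separate perception from destruction of the elicitor. Older cultures might release more chitinase and therefore experience less CO8 at the same applied dose. Such losses can be fast, reaching about half in 10 minutes on Medicago roots.

Divide rested segments of each age into two groups. Soak one in 1 mM acetazolamide for 30 minutes to inhibit chitinases, and give the other matched solvent at the same pH. Crucially, the treated group must also receive 1 mm-scale segments' usual CO8 mix with 1 mM acetazolamide in it, because fresh enzyme keeps arriving. Cover both response plateaus, subtract each group's own blank, and fit four curves with separate maxima.

If protection narrows the EC50 gap between ages, degradation probably contributed. A remaining gap supports altered sensitivity only if CO8 persists similarly at both ages.

I cannot promise that the inhibitor works equally well in tomato, so track CO8 in the liquid by MALDI-TOF with and without it. Also test it on flg22 responses and on peroxide luminescence in root-free wells to reveal side effects.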